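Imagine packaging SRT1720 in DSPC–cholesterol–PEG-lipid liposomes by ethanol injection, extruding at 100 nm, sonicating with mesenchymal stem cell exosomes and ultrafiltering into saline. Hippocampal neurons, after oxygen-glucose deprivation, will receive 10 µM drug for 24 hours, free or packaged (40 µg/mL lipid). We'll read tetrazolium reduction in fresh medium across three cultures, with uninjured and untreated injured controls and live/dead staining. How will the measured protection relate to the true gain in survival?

We expect the tetrazolium signal to track survival reasonably well, with protection expressed as the fraction of the gap between injured and uninjured cultures that each treatment restores.

We might wonder whether the carrier itself harms neurons and makes the packaged drug look worse. However, 40 µg/mL is only roughly 60 µM lipid, a modest exposure for 24 hours. DSPC, cholesterol and PEG-lipid lack the cationic charge that makes transfection lipids toxic, stem cell exosomes are generally well tolerated, and ultrafiltration removes most residual ethanol. Even if the carrier did kill a few neurons, that loss would lower true survival and the signal together. Reading in fresh medium also keeps extracellular particles out of the reaction, while live/dead staining tells us whether a higher signal reflects more living cells or more metabolism per cell.

Carrier toxicity is therefore unlikely to distort the comparison. With the staining in agreement across our three cultures, we can take the measured protection as a fair approximation of the survival gained with each formulation.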